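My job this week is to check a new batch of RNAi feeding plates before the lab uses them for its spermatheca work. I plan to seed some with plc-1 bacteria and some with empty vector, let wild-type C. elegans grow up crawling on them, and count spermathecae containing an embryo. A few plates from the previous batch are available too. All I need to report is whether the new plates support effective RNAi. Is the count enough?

The detail that matters is that the test gene is plc-1. When that knockdown works, essentially every spermatheca is occupied even in freely moving worms, against about one in five on empty vector. A count will show that gap easily.

I would need movies if I were using a normal count to exclude a gene from a role in contraction. That goes wrong with gpb-2 RNAi, which looks normal in crawling worms but fails about half its transits under immobilization. Here I am excluding no gene, and I'm looking for a strong phenotype that appears under exactly the conditions I'll use.

First, I'll take plates from several parts of the new batch, so that one good sleeve can't speak for the whole pour. I'll seed them and the old plates from the same plc-1 and empty vector cultures, leaving the batch as the only difference.

Second, I'll add synchronized larvae and raise them together at one temperature until they are ovulating young adults. Worms that haven't begun ovulating would have empty spermathecae however good the plates were.

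Third, I'll have someone code the plates, and I'll score a few dozen animals per condition. Occupancy is the number of occupied spermathecae divided by the number scored.

Fourth, I'll compare batches. If plc-1 gives nearly full occupancy on the old plates but much less on the new, the new batch is suspect and I'll repour. If it is low on both, I'll check the culture and the worms' age before blaming the plates. If empty vector is unusually high, I'll sort out the worms or my scoring and repeat.

I'll run the count without booking any filming, and release the batch if plc-1 is near 100% and empty vector near 20%.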